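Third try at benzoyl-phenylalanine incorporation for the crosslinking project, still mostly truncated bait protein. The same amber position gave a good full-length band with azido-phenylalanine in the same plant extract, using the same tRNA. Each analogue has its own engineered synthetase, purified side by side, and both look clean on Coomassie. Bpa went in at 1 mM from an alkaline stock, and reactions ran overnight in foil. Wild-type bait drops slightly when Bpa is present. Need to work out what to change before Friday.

My best bet is that too little tRNA is getting charged with Bpa, so termination wins. The AzF result largely clears the site, tRNA and extract, and the slight wild-type drop is too small to explain the truncation. It doesn't prove your purification gives active enzyme, though. If you use tobacco BY-2 extract with the E. coli tyrosine suppressor tRNA, AzF can go in without added synthetase, probably through host enzymes. I'd consider these causes in order:

1. The Bpa synthetase is slow or inactive, which Coomassie won't reveal. Try three and ten times your current concentration. Spin out aggregates and exchange it into a reaction-compatible buffer so you aren't adding extra salt or glycerol. Doubling the tRNA may help too.
2. Bpa is precipitating as the alkaline stock is neutralized. Make a fresh 50 mM stock in just enough NaOH to dissolve it, and add it to the buffered mix with immediate mixing. Spin a mock reaction without extract and look for a pellet. If it precipitates, drop to 0.5 mM.
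3. The stock is raising the pH, which could explain the wild-type dip. Test wild type with the equivalent NaOH alone, and add more HEPES if it drops too.

Today, run small reactions with 1, 3 and 10 times the synthetase against 0.3, 1 and 2 mM Bpa. Include a no-Bpa control at the highest enzyme dose, since extra enzyme can insert natural amino acids and give full-length bait that won't crosslink. Also run AzF with and without its synthetase. If the bands match, both enzyme preps could be inactive, so revisit the shared purification if Bpa also stays poor.

Compare the full-length fraction on a blot. Improvement with enzyme points to limiting activity, while rescue at your original settings points to the old stock. If nothing helps, check the synthetase plasmid sequence and that it matches your tRNA, since E. coli and archaeal Bpa synthetases aren't interchangeable.

For Friday, the fallback is to scale up the best condition and purify through a C-terminal tag, if you have one, so truncated bait can't compete for the partner.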